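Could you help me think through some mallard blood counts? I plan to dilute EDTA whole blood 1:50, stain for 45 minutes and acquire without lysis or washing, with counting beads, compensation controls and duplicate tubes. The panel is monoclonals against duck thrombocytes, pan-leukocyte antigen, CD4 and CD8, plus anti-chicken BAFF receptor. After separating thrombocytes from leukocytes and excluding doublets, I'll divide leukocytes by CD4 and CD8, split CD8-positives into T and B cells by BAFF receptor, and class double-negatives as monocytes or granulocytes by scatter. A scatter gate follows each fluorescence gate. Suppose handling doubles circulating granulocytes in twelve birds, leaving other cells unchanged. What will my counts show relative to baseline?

Standard no-wash counting was developed on human blood, where red cells can be lysed, platelets are tiny and CD8 is absent from B cells. Mallards have nucleated red cells, lymphocyte-sized thrombocytes and B cells that can carry CD8. Your panel allows for these differences by identifying leukocytes positively, removing thrombocytes and splitting the CD8-positives by BAFF receptor.

I would still consider red cells entering the gates. They outnumber leukocytes roughly a hundredfold, so leakage of even 1% would blunt the apparent rise. However, they would have to pass the pan-leukocyte, singlet and scatter gates together, which makes leakage on that scale unlikely.

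Monocytes and granulocytes could also overlap, since only scatter separates them. If granulocytes were five times as numerous and 2% spilled over, doubling them would raise apparent monocytes by roughly 10%. Granules generally give good side-scatter separation, so I would expect a small effect at most, and a constant fractional loss would leave the granulocyte fold change intact.

Your counts should show about twice the baseline granulocytes per microlitre, with thrombocytes, monocytes, B cells and both T cell subsets essentially unchanged. Total leukocytes will rise by the added granulocytes. Lymphocyte and monocyte percentages will therefore fall, so report the bead-based absolute counts.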